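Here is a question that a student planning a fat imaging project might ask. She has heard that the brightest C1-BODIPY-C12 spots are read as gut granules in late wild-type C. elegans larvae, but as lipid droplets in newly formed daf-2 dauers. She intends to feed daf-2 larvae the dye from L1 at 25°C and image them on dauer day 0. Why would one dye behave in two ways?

The reason is unsettled. Developmental stage might explain it, but so might genotype or protocol, and the reported labelling in late wild-type larvae is itself less secure. What happens in her animals is clear: the bright structures are predominantly lipid droplets, so excluding them throws real droplets away. The pattern persists in daf-2; glo-4 dauers, which have no gut granules. That mutant comparison, with stage, dye and settings matched, is how she should check any new condition. For her day 0 dauers, she should retain the bright spots and count them as droplets.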